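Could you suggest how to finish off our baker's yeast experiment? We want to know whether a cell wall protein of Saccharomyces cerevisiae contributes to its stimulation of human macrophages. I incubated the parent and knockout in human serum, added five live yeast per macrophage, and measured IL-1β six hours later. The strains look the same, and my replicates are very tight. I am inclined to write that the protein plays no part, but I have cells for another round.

Measure how many yeast of each strain get inside. An altered wall can increase ingestion, particularly after serum coating, and extra yeast could conceal weaker stimulation by each one. Tight replicates cannot expose that.

Run both strains with and without serum coating, plate the inocula, and compare growth in your medium. Spin the yeast onto the macrophages and allow about 30 minutes. Stain the yeast with one color before permeabilizing the macrophages and another afterward, then count those carrying only the second. Antibacterial antibiotics will not kill external yeast, so trust lysate colony counts only after validating their removal for both strains. Follow survival alongside IL-1β at six hours.

Next, titrate the inocula and compare release at matched internal counts within each serum condition. You need this because yeast also signal from the macrophage surface, and coating can itself alter signaling. Dividing cytokine by counts would assume a linear response.

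A knockout deficit at matched loads supports a masked contribution. If uptake, survival and release all agree, report no detectable contribution at comparable load, allowing that redundant stimuli could conceal one.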